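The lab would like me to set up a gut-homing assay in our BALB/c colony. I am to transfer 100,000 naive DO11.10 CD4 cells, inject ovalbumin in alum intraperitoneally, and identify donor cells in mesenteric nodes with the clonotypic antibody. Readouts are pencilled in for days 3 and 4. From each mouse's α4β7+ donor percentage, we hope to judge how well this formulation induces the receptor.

Before I treat those percentages as a property of the formulation, I need to know whether they depend on how many cells I put in. They do for OT-II cells with intraperitoneal ovalbumin and poly(I:C), where 50,000–200,000 cells lift the day 3 node fraction above that from 5,000, and the difference vanishes by day 5. My TCR and adjuvant are different, and running 100,000 cells alone would never tell me whether they behave that way.

So my first run will compare 100,000 with 5,000 cells under identical immunization. I'll stain mesenteric nodes from both doses on day 3 and again on day 4. The earlier harvest matters most, since agreement later could hide a gap that has already closed.

For our purposes, I'd care about ten percentage points, and I'm fixing that now. For each day I'll subtract the low-dose mean from the high-dose mean and calculate a 95% confidence interval across mice.

If it lies wholly between −10 and +10, I'll keep 100,000 alone for that day's node measurement. Otherwise, that readout gets a same-day 5,000-cell control, and I'll report the difference, its interval and both cell numbers.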